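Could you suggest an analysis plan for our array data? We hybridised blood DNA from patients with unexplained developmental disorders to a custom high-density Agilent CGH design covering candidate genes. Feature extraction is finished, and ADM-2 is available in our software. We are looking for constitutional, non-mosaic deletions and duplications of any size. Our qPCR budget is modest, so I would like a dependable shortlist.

Above all, keep the caller permissive and clean up its output by checking how far individual probes move. Its score grows roughly as |mean log2 ratio| × √(probe count) / noise, so long, shallow artifacts can outscore real variants covering two to five probes. Raising the threshold from 6 to 8 can cost half your true calls for little gain in precision.

1. Check the derivative log ratio spread. Aim for 0.2 or less, and repeat arrays at 0.3 or more.
2. Run ADM-2 at threshold 6, with centralization and GC correction on and Fuzzy Zero off.
3. Keep intervals with at least two probes and an absolute mean log2 ratio above 0.3.
4. Require at least a third of the probes to reach +0.5 for gains or −0.8 for losses, and at least two in a three-probe call. Shallow artifacts seldom get this close to the single-copy values of +0.58 and −1.
5. Inspect every profile, including target regions without calls. Grade candidates as likely, possible or unlikely against flanking probes and overall noise, and have a second reader review them.
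6. Confirm anything reportable by qPCR. Even convincing calls can fail, especially near centromeres.
7. Run some samples in replicate to estimate misses, since one run may overlook a fifth to a half of calls.

These cutoffs have had little independent validation. Before fixing them, count the confirmed and refuted calls that each setting retains in your own data. Include small known variants, because large controls pass everything, and relax step 4 if your true variants show compressed ratios. Should you later receive mosaic or tumour samples, leave these amplitude filters off, because their real shifts are shallow.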